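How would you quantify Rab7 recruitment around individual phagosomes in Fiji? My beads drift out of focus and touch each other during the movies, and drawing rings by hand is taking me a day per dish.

Let TrackMate find the beads, then have a macro draw the rings. Run its LoG detector on the bead channel with the diameter set to your bead size, which usually separates touching beads. Link with the LAP tracker, allowing gaps of two frames but no merging or splitting, and export the spots table. For unlabelled beads, try the Cellpose detector on brightfield.

Have the macro loop through those coordinates, draw a circle just inside each bead's edge and use Make Band to create a ring about 0.5 µm wide. Convert calibrated coordinates to pixels first. Exclude pixels outside the cell or overlapping another bead or its ring, since signal at contacts can't be assigned.

Measure mean Rab7 in the ring, subtract background and divide by background-subtracted cytoplasm from the same cell. This corrects for expression and much of the bleaching. Align tracks to internalisation and compare time to half-maximum and plateau, summarised per independent experiment.

For focus drift, track in 3D if you have stacks and measure at each bead's equator. With single planes, discard blurred frames using a fixed spot quality threshold. Next time, use hardware autofocus and five to seven slices about 1 µm apart, with fewer beads.

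Check the macro against one dish you've already measured by hand before batching the rest.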